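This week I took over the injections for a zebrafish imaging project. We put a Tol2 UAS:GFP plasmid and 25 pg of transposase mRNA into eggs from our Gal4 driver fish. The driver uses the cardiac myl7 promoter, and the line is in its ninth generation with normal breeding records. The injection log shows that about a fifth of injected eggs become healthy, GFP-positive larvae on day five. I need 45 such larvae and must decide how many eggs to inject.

Seeing Gal4 together with Tol2 makes me check where the driver is expressed. The serious survival problem arises when a construct such as Gal4-VPR is integrated under a ubiquitous promoter and stays on throughout the embryo. In that case almost nothing survives, and the answer is to use QF-VPR or limit expression.

Our Gal4 is confined to the heart and comes from a line that has bred normally for generations. The plasmid I am injecting carries only the reporter, so nothing here produces body-wide Gal4. The logged yield also runs through day five, which is the age I need. I can keep the driver and size the session in the ordinary way.

Dividing 45 by 0.2 gives 225 eggs. I will inject about 280 to allow for a weak clutch, drawing them from three pairs and using the existing mix. As usual, I will keep some uninjected siblings to judge egg quality, remove dead embryos daily, and select normal larvae with bright heart cells for imaging.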